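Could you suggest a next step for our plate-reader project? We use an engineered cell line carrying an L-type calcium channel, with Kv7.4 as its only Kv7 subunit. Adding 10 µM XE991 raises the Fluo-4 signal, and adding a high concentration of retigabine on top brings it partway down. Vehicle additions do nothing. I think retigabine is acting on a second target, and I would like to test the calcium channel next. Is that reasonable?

Yes, go ahead. Your reasoning would be unsafe in cells rich in Kv7.5, because 10 µM XE991 leaves about half of that current, and retigabine can raise the remainder above its starting level. Your line has only Kv7.4, which is mostly blocked at this dose and barely recovers with retigabine. A second target is therefore the sensible working explanation.

1. Record L-type current under voltage clamp, using cesium in the pipette to suppress potassium currents. Controlling voltage separates direct inhibition from the effects of repolarization.
2. Apply XE991, then add retigabine at the concentration used on your plates.
3. Include washout and time-matched vehicle recordings, since calcium currents tend to run down.
4. If the current falls reversibly, build a concentration-response curve and see whether it covers the range that lowers fluorescence.

Results with this drug pair vary between labs, so confirm the expected Kv7.4 block in a few cells with a potassium-based pipette solution while you are at the rig. That need not delay the calcium channel work.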